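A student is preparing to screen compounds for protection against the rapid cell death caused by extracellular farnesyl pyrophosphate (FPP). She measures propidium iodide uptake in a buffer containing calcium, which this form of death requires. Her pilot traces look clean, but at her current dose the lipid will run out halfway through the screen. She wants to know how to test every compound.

Question 1. Why might her setup waste lipid?

FPP can precipitate in calcium-containing buffer, probably reducing what reaches the cells, even if the stock is calcium-free.

Question 2. What should she do instead?

She should give washed cells FPP in calcium-free saline for 10 minutes, then add CaCl₂ to 2 mM and start reading immediately.

Question 3. What saving can she expect?

She may need three- to sixfold less FPP, but must retitrate. Other buffer differences could contribute, so she should compare both addition orders in one buffer.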